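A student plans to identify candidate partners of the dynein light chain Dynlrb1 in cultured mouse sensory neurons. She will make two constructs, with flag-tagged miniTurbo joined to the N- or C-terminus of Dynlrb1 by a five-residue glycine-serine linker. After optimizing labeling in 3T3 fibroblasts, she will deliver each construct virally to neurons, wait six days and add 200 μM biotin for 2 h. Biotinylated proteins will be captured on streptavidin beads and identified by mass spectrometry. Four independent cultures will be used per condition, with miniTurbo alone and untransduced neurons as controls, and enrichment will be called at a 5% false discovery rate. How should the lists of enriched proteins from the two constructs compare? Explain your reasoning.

The simple expectation is that two fusions of one bait will label the same neighbours, with modest differences due to reach. That requires both to behave like native Dynlrb1, a protein of only about 11 kDa that must homodimerize and bind the dynein intermediate chain. Those contacts occupy much of its surface, and its termini lie close to the compact fold. MiniTurbo is about 28 kDa, and five linker residues provide less than 2 nm of clearance.

If a list proved misleading despite clean controls, the unseen step would be assembly into dynein. A fusion excluded from the motor would still express, stain for flag and biotinylate well in 3T3 cells. Untransduced neurons account for endogenous biotinylated proteins, and free miniTurbo accounts for bystander labeling, but neither tests bait function. Four cultures and a 5% false discovery rate would simply identify the reproducible neighbours of an unassembled protein.

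This is a substantial risk with so small a bait and so short a linker. Outright misfolding is unnecessary, because endogenous light chains compete for the same site, so even a moderate loss of affinity could largely exclude a fusion. The two termini place the enzyme differently relative to the binding surfaces and are unlikely to carry the same penalty. An excluded fusion would resemble free miniTurbo and yield few enriched proteins.

The lists are therefore likely to be unequal and to overlap only partly, quite possibly with one recovering dynein and associated proteins while the other recovers little of relevance. Which orientation works better requires a test. Before mass spectrometry, she should check each for co-immunoprecipitation and biotinylation of the intermediate chain, and lengthen the linker if either fails. Candidates should come from whichever construct enriches dynein subunits. Requiring a hit in both lists could discard most genuine partners.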